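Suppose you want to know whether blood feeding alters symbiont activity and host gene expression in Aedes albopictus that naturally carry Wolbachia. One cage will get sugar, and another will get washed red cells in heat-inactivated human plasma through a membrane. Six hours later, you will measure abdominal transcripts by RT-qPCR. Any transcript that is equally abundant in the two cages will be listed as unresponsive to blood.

Expression data from a membrane feed record the mosquito's response to one particular mixture, including everything done to its ingredients. Here the plasma has been heated, and that is a treatment in its own right.

**1. Would equal Wolbachia transcript levels in the two cages show that blood has no effect?**

No. At six hours in this species, Wolbachia transcripts rise above the sugar-fed level when the plasma is unheated, and they fail to rise when it is heated. Heating also shifts hundreds of host genes by twofold or more, with most of them higher after the unheated meal. The planned list could therefore include transcripts that do respond to blood.

**2. How should the experiment be set up?**

Divide one batch of plasma that has never been heated. Hold half at 56°C for 30 minutes and leave the other half untreated. Mix 500 μL of each with 500 μL of the same washed red cells. Assign females from one cohort to these two meals or to sugar, and at six hours collect about four pools of five abdomens per diet. Measure the host targets and Wolbachia groEL against a host reference such as RP49, then compare the two blood meals directly, with confidence intervals. Add DNA qPCR if you want to discuss bacterial numbers, since groEL transcripts measure RNA. Heating might act by destroying complement, or by changing intake or digestion, but you would need the same three groups in either case.

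**3. Could one of the blood meals then be dropped?**

The heated meal would suffice, named as such in the conclusion, if the intervals excluded every difference that mattered, or if that diet were the only subject. Neither can be assumed here. Although most genes that respond to the unheated meal move the same way with the heated one, each meal gives responses that go undetected with the other. For this question about blood, feed all three diets and report the two meals separately.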